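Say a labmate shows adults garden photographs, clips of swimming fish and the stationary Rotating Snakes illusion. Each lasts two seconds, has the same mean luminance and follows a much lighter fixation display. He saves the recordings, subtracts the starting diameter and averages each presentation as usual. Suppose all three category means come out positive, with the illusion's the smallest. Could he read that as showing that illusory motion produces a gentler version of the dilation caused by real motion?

Those means can't support that reading. A small positive average could come from slow widening or from narrowing followed by a rebound. With displays like his, static illusions produce the second shape, while photographs and clips produce continued widening. Trimming off the first second wouldn't help, because it would leave mostly the rebound.

He should reopen the recordings and plot each category from time zero, relative to mean diameter in the 500 ms before onset. Before looking, he should commit to windows, ideally from pilot recordings. A reasonable set is a straight-line slope over 400 to 650 ms, a final-second mean and his existing overall mean. A falling slope for the illusion, against rising ones elsewhere, would show responses going in opposite directions.

His sentence also credits illusory motion, although the pattern's contrast or fine detail might be the cause. Testing that requires later motion ratings and interleaved versions that look still but match in luminance, contrast and spatial frequency.

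He should drop the claim of gentler dilation and, if the traces confirm it, describe a constriction followed by recovery.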